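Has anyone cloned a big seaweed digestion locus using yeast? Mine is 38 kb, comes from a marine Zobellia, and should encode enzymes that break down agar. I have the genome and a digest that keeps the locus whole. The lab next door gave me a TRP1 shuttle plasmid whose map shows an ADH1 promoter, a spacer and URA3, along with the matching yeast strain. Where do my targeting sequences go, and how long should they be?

Make them about 1 kb each, and put one before the promoter and the other after URA3.

The spacer looks like the natural spot, but it tolerates just 130 bp or so. The 50 bp hooks that fit there work for some loci and produce nothing for others. Don't discard URA3 to make room, or you will mostly recover self-joined plasmid.

Take out the old cassette and rebuild it, replacing the spacer with a short linker containing a unique restriction site. Assemble it between your arms. These must match the genome's order and orientation, fall inside your fragment, and preserve the outer genes' upstream regions.

Open the linker, transform spheroplasts with 0.1–0.2 µg plasmid and 2–4 µg digest, and use tryptophan dropout plates containing 1 mg/ml 5-fluoroorotic acid. Self-joining restores URA3 and poisons the cell, while picking up the locus deletes it.

There is little evidence on success rates, so trust only clones that pass PCR at both edges and the middle, plus a restriction check.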